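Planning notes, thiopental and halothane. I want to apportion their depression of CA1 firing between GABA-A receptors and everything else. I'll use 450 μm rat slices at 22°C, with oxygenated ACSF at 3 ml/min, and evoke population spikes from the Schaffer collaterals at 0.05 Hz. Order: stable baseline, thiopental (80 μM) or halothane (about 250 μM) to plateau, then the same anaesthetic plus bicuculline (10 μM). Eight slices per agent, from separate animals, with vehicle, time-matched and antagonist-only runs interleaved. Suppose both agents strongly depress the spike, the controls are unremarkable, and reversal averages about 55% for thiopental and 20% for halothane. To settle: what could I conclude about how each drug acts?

The population spike tells me how many pyramidal cells fire together. It will shrink with stronger inhibition, weaker glutamate transmission or lower excitability, and bicuculline should remove mainly the first of these.

I wonder whether 10 μM is enough, since bicuculline is competitive and thiopental both enhances GABA's action and can open the channel directly. With an antagonist affinity of roughly 1 μM, I'd expect most of the synaptic inhibition to disappear. Some residual current could make thiopental's 55% an underestimate. But for halothane to be acting mainly through these receptors, well over half of its GABA-mediated effect would have to survive the block, which is unlikely. Any preferential escape by the barbiturate would mean that the true contrast is larger.

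What would I see if neither drug enhanced inhibition at all? Bicuculline could still enlarge the spike by removing normal feedforward inhibition, mimicking reversal. The antagonist-only runs address this, and I'm supposing that they show little change. Provided the baseline spike is below its ceiling, that makes ordinary disinhibition a poor explanation for 55% recovery, particularly when similarly depressed halothane slices recover so much less. It could contribute to the smaller 20%. Because firing is a thresholded response, I also wouldn't treat either percentage as an exact, additive share of the underlying conductances.

I would conclude that, at these concentrations and 22°C, GABA-A receptors mediate a major part of thiopental's depression of CA1 firing, roughly half by this measure, and only a minor part of halothane's, roughly a fifth. Halothane therefore acts mostly through bicuculline-insensitive mechanisms, and thiopental probably has a sizeable component of that kind too. Reduced glutamate release and increased potassium conductance are candidates for the remainder, but the spike alone can't distinguish them. I'd run the experiment as planned and report the figures as bicuculline-reversible fractions.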